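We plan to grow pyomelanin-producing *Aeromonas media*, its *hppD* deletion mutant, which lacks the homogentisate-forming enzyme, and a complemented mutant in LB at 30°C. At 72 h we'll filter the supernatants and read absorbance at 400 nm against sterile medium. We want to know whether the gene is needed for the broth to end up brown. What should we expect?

**Best answer:** One late endpoint can hide an early difference if whatever carries it is lost. In pooled stem cell screens, strongly differentiating cells are outgrown within days, so late harvests miss good hits.

Something comparable happens to homogentisate, probably through oxidation and polymerization. It peaks at first browning, around 24 h, and is nearly gone 12 h later, so anyone measuring the free precursor must sample at first colour. By your harvest it will probably be undetectable in all three flasks.

That can't change your answer, because you are measuring pigment, which builds up through 72 h. Expect high absorbance from the parent, little from the deletion mutant, and restored colour with complementation. Keep the 72 h harvest, filter, and compare the blanked readings as planned.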